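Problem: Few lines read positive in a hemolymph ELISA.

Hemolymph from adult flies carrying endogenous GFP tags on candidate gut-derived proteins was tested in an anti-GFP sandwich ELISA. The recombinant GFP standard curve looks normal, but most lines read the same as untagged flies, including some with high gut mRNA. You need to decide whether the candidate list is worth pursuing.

Likely cause: Standards cannot reveal tag loss or impaired secretion. Westerns can overlook half or more of genuine circulating fusions, and your ELISA's miss rate needs its own measurement.

Remedy: Assay five or more known circulating proteins identically, matched to the candidates in tagging, abundance and processing. Divide the number detected by the number tested, then multiply by your candidate count. Expect about that many positives from an entirely correct list. Suspect the list, or easier controls, if you fall well short. Negative wells remain unresolved, however high the mRNA.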